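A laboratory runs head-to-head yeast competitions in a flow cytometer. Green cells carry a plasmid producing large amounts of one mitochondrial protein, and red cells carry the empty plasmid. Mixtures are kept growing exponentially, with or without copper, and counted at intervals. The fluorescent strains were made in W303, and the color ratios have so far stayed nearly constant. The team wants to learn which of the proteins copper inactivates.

Each population grows exponentially, so ln(green/red) changes with slope s = green growth rate − red growth rate. The copper-specific advantage is s with copper minus s without it.

Now suppose growth rises with a protein's activity until demand is met. If red cells still meet demand after copper damage, green cells gain nothing, and the advantage is zero even for a true target. Counting more cells cannot help. The red cells must start close enough to shortage for copper to tip them into it.

Accordingly, rebuild both colors in mildly impaired, Hap1-defective BY4741, choose a dose that slows growth without stopping it, and refit the slopes. Surplus ferredoxin confers copper resistance there, whereas W303 and HAP1-complemented cells show none. Alternatively, stay in W303 and compete a partly active allele against wild type in barely inhibitory copper, looking for a disadvantage.

The argument assumes that extra protein is harmless, so avoid antioxidant-deficient hosts, where the advantage can become zero or negative. Reserve capacity remains a hypothesis based on one protein-metal pair, so include a HAP1-restored comparison.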